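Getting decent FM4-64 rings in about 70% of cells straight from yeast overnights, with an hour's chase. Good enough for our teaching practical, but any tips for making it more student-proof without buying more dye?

Seventy percent from overnights is a good result, so keep the protocol and concentrate on the handling steps where students slip.

1. Dispense the dye yourself into single-use tubes, kept dark. Staining in 50 µl at your current concentration stretches the stock.
2. Protect the pellet. Have students spin at about 3,000 g for two minutes with the hinge outwards, then pipette off the liquid.
3. Hand out premeasured, warm YPD for the chase, and have them write the start time on the tube. Cold or shortened chases give dots instead of rings.
4. Finish in about 20 µl of synthetic medium and mount 3 µl. YPD adds background, water swells vacuoles, and excess liquid lets cells drift.
5. Have them focus in brightfield first to limit bleaching. Provide a picture showing good rings, endosomal dots and uniformly bright dead cells, and say that some cells won't label.
6. Stain one backup batch that morning and keep it dark at room temperature for anyone who loses their sample.

If the timetable allows, diluting the overnight tenfold into fresh YPD three to four hours beforehand usually makes labelling more even. The catch is that growing cells often have several small lobes, so your overnights' large, round vacuoles may be easier for beginners.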